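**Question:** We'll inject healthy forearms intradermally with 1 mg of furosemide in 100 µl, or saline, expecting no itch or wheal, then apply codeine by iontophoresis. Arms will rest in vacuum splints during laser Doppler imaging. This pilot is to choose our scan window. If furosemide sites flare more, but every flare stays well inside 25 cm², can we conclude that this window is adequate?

**Best answer:** Movement blurring the edges is the usual concern, but your splints take care of that.

A symptomless pretreatment can mislead, because sensation and swelling require more than increased blood flow. Saline alone gives about 3 cm² of flare, and your dose may add another 3–4 cm², possibly by acting on vessels. Labs report mixed results, so anyone claiming sensitisation should first measure the injections alone.

You, though, are asking only whether the total flare fits in the picture. Whatever the injection contributes is already inside the outline that you measure, and dividing it between causes cannot move the edge. So yes, on that result, keep the 25 cm² window and go ahead with the same doses and timing.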